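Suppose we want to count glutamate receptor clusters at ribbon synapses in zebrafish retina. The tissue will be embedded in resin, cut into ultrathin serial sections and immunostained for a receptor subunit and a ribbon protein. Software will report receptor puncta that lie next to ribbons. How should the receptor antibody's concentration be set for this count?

A ratio can hold still while both its terms shrink. With S ribbon-associated puncta among N receptor puncta in volume V, halving S and N preserves the fraction S/N but halves the density S/V.

Some validated glutamate receptor antibodies show this pattern on dilution in mouse cortex. Whether retina does must be tested.

Measure both quantities at working strength, one-fifth and one-twenty-fifth, with everything else unchanged. If S/N varies by under about 15 percentage points and far exceeds its value with ribbons digitally displaced, and antibody-free sections yield little, use the lowest concentration that sustains S/V.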